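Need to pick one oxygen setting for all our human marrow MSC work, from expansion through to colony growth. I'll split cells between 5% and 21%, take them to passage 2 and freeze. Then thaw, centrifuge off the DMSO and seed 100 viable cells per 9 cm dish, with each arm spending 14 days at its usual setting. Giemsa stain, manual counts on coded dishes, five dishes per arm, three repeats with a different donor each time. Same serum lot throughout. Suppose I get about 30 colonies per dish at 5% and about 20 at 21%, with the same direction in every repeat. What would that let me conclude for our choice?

A cell in either arm grows at one oxygen setting, is frozen, thawed and washed, and then must attach and divide alone under that same setting. The 5% cell meets room air during handling, and its medium takes hours to re-equilibrate. That is brief against 14 days, would more likely narrow the gap than create it, and will also happen in routine work.

The extra colonies could reflect better preservation of progenitors during expansion, better recovery from thawing, or faster growth to a countable size. Because each arm keeps its setting throughout, these cannot be separated. That would matter for a claim about mechanism, but the decision concerns one setting for the entire workflow, which is exactly what is compared. A benefit at any of those stages counts.

The result would support choosing 5% oxygen. Colony-forming efficiency would be about 30% versus 20% of viable thawed cells, a roughly 1.5-fold advantage with the same direction in all three donors. It would not show at which stage the benefit arises or establish better differentiation potential, but no crossover experiment is needed to adopt 5% for expansion through colony growth.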